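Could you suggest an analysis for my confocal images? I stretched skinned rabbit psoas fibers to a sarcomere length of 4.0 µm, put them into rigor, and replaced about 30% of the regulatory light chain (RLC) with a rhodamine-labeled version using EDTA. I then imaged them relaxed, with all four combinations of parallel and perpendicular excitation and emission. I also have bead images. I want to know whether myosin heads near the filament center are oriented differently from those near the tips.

The usual fit, with one label density along the head-bearing part of the filament, suits these fibers.

That assumption can fail when partial exchange is done in rigor with the filaments partly overlapping. Label then tends to enter outside overlap, probably because access is easier, so at 2.6 µm RLC is brightest in the proximal P-zone and troponin C in the I-band. You exchanged at 4.0 µm, however. Thin filaments about 1.1 µm long end 2.0 − 1.1 = 0.9 µm from the M-line, and thick filaments reach only about 0.8 µm. No zone was overlapped, so you can proceed normally.

1. Select well-aligned sarcomeres at the stated length, subtract background, and extract profiles centered on the M-line.
2. Measure the point spread function (PSF) from your beads.
3. Model a constant density, ρ, across the P-, C- and D-zones, leaving the bare zone without heads. Start nonspecific binding at 10%, convolve with the PSF, and fit total intensity. Blur alone will dim the tips.
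4. Use the four calibrated channels to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis.
5. Fit one P2 per zone using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution.
6. Confirm that sarcomere-averaged P2 matches a whole-fiber measurement, and then compare the central and distal values across fibers.

Labeling patterns vary between labs, so look over the residuals from step 3 as you would for any fit. Your exchange geometry gives you no reason to add separate zonal densities.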